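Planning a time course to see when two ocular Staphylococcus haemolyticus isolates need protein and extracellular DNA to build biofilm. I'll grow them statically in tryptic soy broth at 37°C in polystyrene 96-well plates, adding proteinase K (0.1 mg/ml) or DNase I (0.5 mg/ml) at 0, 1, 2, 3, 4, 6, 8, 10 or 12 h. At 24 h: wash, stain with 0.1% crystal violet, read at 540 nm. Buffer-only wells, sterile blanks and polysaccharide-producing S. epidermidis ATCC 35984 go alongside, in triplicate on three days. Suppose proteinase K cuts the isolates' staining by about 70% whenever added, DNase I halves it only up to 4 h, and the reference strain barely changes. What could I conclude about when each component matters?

Crystal violet reports attached biomass, so weaker staining could in principle mean that the enzymes suppressed growth. To explain these results, though, they would have to hold back the cultures substantially over 24 h in rich broth. Neither enzyme crosses the cell membrane, and neither is expected to be appreciably antibacterial to staphylococci at these concentrations. Proteinase K also works just as well at 10 or 12 h, when most growth has already happened, whereas a growth inhibitor should lose much of its effect by then. The reference strain receives the same preparations and still builds its polysaccharide biofilm, which argues against general toxicity from either. The losses are therefore reasonably read as effects on adhesion and matrix.

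Each enzyme stays in the well until 24 h, so the series measures how late treatment can begin and still work. Proteinase K remains effective on biofilm that has had 12 h to form, although its effect when added early could include later digestion. DNase I loses its effect between 4 and 6 h, by which time DNA has become either dispensable or shielded from the enzyme.

In both isolates, then, extracellular DNA contributes to attachment and early accumulation, with a DNase-sensitive window covering roughly the first 4 h. Surface or matrix proteins are a major structural requirement, and they are still needed to hold the biofilm together at 12 h or beyond.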